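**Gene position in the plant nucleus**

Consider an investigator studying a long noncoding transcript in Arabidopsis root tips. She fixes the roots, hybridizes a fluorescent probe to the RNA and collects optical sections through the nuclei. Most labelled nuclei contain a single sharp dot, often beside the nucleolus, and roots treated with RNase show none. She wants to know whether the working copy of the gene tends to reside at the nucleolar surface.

These images locate only the RNA, which can gather into one sharp dot far from its gene. To test the connection, preserve the RNA signal by tyramide amplification, denature, and hybridize a differently coloured DNA probe for the locus. In nuclei showing both alleles, measure the three-dimensional distance from each dot to the nearer allele. Choose a cutoff from the imaging resolution, such as 1 µm. If dots consistently fall within it, use them to identify the active copy and measure from its DNA signal. Otherwise, that copy's position remains undetermined.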